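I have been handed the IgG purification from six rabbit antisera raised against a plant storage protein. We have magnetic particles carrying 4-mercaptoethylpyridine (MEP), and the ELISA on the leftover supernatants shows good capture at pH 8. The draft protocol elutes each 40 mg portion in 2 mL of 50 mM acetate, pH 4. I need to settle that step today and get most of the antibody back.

That makes 20 mg/mL, thick enough that weak acetate could leave over four fifths of my IgG bound. My instinct would be to acidify further, but acetate strength and particle concentration can matter more. I'll start with 0.5 M acetate, still at pH 4, mix for ten minutes, and resist shrinking the volume. I expect roughly three quarters back, with more albumin. Since labs disagree on this, I'll first try 0.05–1 M on aliquots at my working concentration, check by ELISA and gel, and keep the weakest buffer that yields enough.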